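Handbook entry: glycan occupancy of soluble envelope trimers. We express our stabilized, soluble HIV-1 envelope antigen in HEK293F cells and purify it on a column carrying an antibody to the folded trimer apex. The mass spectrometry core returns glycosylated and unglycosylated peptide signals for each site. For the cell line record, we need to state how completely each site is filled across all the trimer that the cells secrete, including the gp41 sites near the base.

Copying the column eluate's values into the record could overstate occupancy at some sites by around 20 percentage points or more. An antibody that depends on conformation or glycans captures a subpopulation, which can differ anywhere, even at the base of a stabilized trimer. Missing glycans may accompany folding defects that weaken binding, although this is unproven.

1. Write down the population of interest. Eluate values are right for describing the purified antigen. The cell line record covers all secreted trimer and needs the remaining steps.
2. Express a His-tagged construct in at least two independent productions, so that you can judge ordinary variation.
3. Split each harvest between the antibody column and nickel resin. A shared harvest separates purification effects from culture effects.
4. Isolate the trimer peak from the nickel eluate by size exclusion, because the tag also captures monomers and dimers. Check it on a native gel, which confirms size but does not establish native folding.
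5. Digest and analyze both portions identically to keep them comparable. At each site, divide the glycosylated signal by the sum of the glycosylated and unglycosylated signals.
6. Compare each site's difference between routes with its variation between productions. Most sites may agree, so an average would hide those affected.
7. Record the value from nickel capture and size exclusion as the estimate for secreted trimer. Label every figure with its route, and note that neither covers protein degraded before secretion.
8. As an extra check, analyze the trimers in the antibody flow-through. If the captured fraction is f, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

If only eluate data exist, report them for that fraction and warn that overall vacancy may be substantially higher. Never apply a fixed correction. The evidence is narrow, and an antibody hindered by a glycan could reverse the bias.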